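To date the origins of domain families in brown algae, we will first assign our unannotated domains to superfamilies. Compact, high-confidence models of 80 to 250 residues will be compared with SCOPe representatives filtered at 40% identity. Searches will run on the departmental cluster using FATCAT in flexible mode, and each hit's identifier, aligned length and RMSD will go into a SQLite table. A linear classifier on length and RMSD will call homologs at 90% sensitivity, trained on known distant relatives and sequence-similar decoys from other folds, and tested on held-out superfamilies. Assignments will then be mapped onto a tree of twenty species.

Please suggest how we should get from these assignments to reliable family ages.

The assignments need attention before they can support ages. Aligned length and RMSD are informative under rigid superposition, where a long, close match requires the whole architecture to agree. Flexible FATCAT can insert twists and fit the pieces separately, so unrelated proteins built from similar helices or hairpins may also give long alignments with low RMSD. The table discards the twist count and significance score that would expose this, and compact single domains have little need for hinges anyway.

The proposed validation could miss the problem. Decoys chosen for sequence similarity are not necessarily those that flexible fitting makes convincing, whereas a real search selects the best structural match among thousands. Fixing sensitivity at 90% says nothing about how many calls are false, and one false assignment in a distant species can push an origin back to the root. I think this is a substantial risk, although its size is unknown. Model quality and training leakage are lesser worries, given the confident models and held-out superfamilies, and the 40% filter mostly removes redundancy.

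Mapping presence onto a tree also requires that absences be meaningful and that the tree reach back beyond the origin. Most SCOPe superfamilies probably predate brown algae, so a young family could inherit the age of its ancient superfamily. Conversely, mapping only unannotated domains would create false absences wherever a relative is already annotated.

I would rerun the searches in rigid mode and retrain the classifier on those alignments, using the resulting superfamilies as labels of deeper ancestry. Then date each sequence-defined family by searching its profile against all twenty complete genomes plus other stramenopiles, more distant eukaryotes and prokaryotes. Place its origin at the common ancestor of its carriers, allowing losses, and report that as a minimum age, leaving families with isolated distant hits unresolved because transfer or contamination could explain them.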